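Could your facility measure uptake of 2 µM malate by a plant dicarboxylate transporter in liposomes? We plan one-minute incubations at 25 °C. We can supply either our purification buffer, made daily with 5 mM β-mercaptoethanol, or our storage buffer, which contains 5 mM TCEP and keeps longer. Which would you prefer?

Either additive would outnumber your substrate 2,500 times, and at that excess even a feeble rival can take over a binding site. Photochemists meet something similar when concentrated ascorbate, supplied to donate electrons, dissolves their active dye aggregates, probably by displacing the ions that hold them together.

Your possible rival is TCEP, whose three carboxylates resemble malate's two. It could make a good preparation look inactive.

Please send the β-mercaptoethanol buffer. Despite its bulk, 5 mM TCEP abolishes uptake by the bacterial dicarboxylate transporter VcINDY, probably by binding to it, whereas 0.5 mM TCEP or 5 mM β-mercaptoethanol does not inhibit. For your protein this is only a suspicion, so we would titrate either reductant against additive-free and protein-free controls at matched pH and salt, and choose a concentration that leaves the initial rate unchanged.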